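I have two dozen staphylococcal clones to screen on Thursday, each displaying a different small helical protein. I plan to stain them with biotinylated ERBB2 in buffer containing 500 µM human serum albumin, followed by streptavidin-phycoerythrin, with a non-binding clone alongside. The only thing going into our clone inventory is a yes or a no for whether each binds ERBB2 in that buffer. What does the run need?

A cell lights up when its displayed protein captures biotinylated ERBB2, which then holds the fluorescent streptavidin. A cell that captures none gives background. In this kind of assay, concentrated albumin can make the binders brighter still, while leaving non-binders where they were.

That matters when someone interprets how the signal changes with albumin, because the increase can pass for better affinity or conceal partial competition. For that job I would take an unrelated ERBB2 binder that doesn't bind albumin through a full titration.

My inventory, though, takes only a yes or a no in a single buffer. Extra brightness in a real binder leaves it a yes, and the effect doesn't turn a non-binder positive. Whatever causes it, the ordinary negative control answers my question.

I'll stain all the clones and the non-binder with the same mixture, wash them alike and acquire them at the same settings. I'll set the threshold from the non-binder and enter a yes for every clone clearly above it.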